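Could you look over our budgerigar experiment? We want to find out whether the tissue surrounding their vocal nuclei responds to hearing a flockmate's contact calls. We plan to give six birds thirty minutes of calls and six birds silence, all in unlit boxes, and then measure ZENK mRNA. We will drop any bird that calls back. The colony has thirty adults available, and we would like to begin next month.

As designed, you could report an auditory zone around the vocal nuclei that really reflects birds moving about. Movement induces ZENK next to vocal nuclei, and a flockmate's call may stir a bird even when it is dark and he never answers.

Start with an infrared pilot to find the proportion p that remains awake, quiet and nearly motionless, then assign about 6/p birds to playback. With zebra finches you would allow for losing half or more, meaning at least twelve. That estimate is shaky and may not transfer to budgerigars, so trust your pilot. Allow spare controls too.

Have a scorer who does not know the treatments count steps, including climbing, as well as hops and wing movements, from an hour before the session until its end. Fix a limit from resting controls before anyone sees tissue, and let it determine inclusion in both groups.

Call the surrounding tissue hearing-responsive only if still listeners exceed still controls. Section the movers as their own group, and state how many there were, since your retained birds may be the less responsive ones.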